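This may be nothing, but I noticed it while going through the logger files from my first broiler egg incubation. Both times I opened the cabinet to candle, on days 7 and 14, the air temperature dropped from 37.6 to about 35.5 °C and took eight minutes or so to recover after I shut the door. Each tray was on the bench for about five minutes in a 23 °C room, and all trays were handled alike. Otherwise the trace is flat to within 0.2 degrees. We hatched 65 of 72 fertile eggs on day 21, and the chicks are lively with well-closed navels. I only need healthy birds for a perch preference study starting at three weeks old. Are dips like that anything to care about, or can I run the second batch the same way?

Those dips are nothing to worry about, and you can run the second batch the same way. Your logger measures air, which cools much faster than the inside of an egg. Five minutes at 23 °C cools the embryos only slightly, and a sitting hen routinely leaves her nest for longer. Recovery in eight minutes is normal for a cabinet that has been opened.

The hatch itself is your best evidence. Getting 65 of 72 fertile eggs is about 90%, a good result for broilers, and meaningful chilling would tend to delay hatching. Yours arrived on day 21, lively and with well-closed navels. There is no reason to expect an effect on perch preference three weeks later, particularly as every tray was treated alike.

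Keep the same settings, candling days and time on the bench, and save the logger files for your methods. If both batches go into the study, record each bird's batch and spread both across any treatments, as you would with any two hatches.

What will matter more is rearing. Give both batches the same early access to perches, since experience affects later use, and check weight and gait before testing, because heavy or sore-legged broilers perch less.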